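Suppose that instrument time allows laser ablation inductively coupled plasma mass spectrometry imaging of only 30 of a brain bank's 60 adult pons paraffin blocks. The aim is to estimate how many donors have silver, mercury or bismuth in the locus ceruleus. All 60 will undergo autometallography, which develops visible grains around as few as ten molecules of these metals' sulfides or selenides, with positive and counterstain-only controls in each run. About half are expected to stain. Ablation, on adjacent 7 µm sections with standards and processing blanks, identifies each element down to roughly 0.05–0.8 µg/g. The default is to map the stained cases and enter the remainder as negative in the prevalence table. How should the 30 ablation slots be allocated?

Let's start with the metal in a locus ceruleus neuron. It first has to survive fixation and embedding. Anything washed out is lost to both methods, so we're estimating retained metal however we allocate the slots. Processing could also add metal, but the blanks address that. Adjacent sections won't contain identical cells, which matters for a donor with very few loaded neurons, though at 7 µm many of these large cells will span both.

Then the metal has to produce a grain. Ten molecules sounds so sensitive that an unstained section ought to be empty, but those are ten molecules of sulfide or selenide. What if the mercury is still methylmercury, or the silver is bound to protein or chloride? Those forms needn't seed development, and the positive control only shows that the reactive form develops. The plasma, meanwhile, atomizes everything regardless of its chemistry. So a section could be unstained and still well above the ablation limit. We don't know how often that happens, and mapping only stained cases guarantees we won't find out. If a third of the unstained donors carried metal, prevalence would be 67% rather than 50%.

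What would a slot buy in a stained case? It could name the element, but you're counting donors with any of the three. A blank map couldn't overturn the stain either, since a few clusters can develop grains while falling below 0.05 µg/g. Still, I'd want some corroboration, because a counterstain-only control distinguishes pigment from grains without showing what seeded them. That deserves a few slots, while in the unstained group every detection changes the count.

I'd therefore map 24 unstained and six stained cases, choosing randomly within each group. Estimate prevalence by adding the stained donors to the number of unstained donors multiplied by their ablation-positive fraction, then dividing by 60. Report that, with a confidence interval, as metal detectable by either method, and list the unmapped, unstained donors as untested by ablation.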